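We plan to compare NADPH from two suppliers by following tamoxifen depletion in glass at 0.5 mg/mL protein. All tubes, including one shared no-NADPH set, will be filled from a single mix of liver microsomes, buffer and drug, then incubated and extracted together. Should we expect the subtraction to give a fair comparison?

Sharing a blank invites the question of what else your total contains. Antibody assays for the blood protein ANGPTL3, for instance, overstate its active form by also counting inactive chains. With tamoxifen, non-metabolic loss can differ between microsome preparations by tens of percentage points, so a borrowed control can create all the apparent turnover.

That takes two preparations, however, and you have one. Your control contains the same microsomes as both test arms, so it reproduces their background.

Expect a fair comparison, and go ahead with the shared set. For each supplier, subtract parent remaining with NADPH from parent remaining without it, express that as a percentage of starting drug, and compare the results against replicate scatter.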